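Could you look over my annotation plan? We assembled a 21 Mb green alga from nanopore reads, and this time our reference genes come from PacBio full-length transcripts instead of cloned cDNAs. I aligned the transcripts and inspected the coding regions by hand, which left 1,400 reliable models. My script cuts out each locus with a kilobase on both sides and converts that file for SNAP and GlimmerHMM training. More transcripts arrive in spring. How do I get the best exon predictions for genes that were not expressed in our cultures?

The usual practice is to give both programs the same one-kilobase export, but that fixes a setting that can matter as much as the number of training genes. Long flanks can lower SNAP's exon sensitivity and specificity by up to about ten points, while GlimmerHMM tends to hold steady or gain a little. Excellent transcript evidence does not remove the risk, because the DNA around each locus still trains the intergenic model. Here is what I would do before touching finer settings.

1. Lock away all curated genes on one chromosome as your final test. Take a separate tuning set from the others, and train on what remains.

2. Run your script with flanks of 250, 500 and 1,000 bases. Recalculate exon positions for each version, and verify that all three contain exactly the same genes, especially near contig ends.

3. Train both programs on all three versions. Run the six models across the full chromosomes that carry the tuning genes.

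4. Evaluate only from each tuning gene's start codon to its stop codon. Calls elsewhere could be the unexpressed genes you want. An exon is correct if both boundaries agree. Sensitivity is correct exons over reference exons, and specificity is correct exons over predicted exons.

5. Give each program the length with its best exon scores. Nucleotide and whole-gene scores can behave differently, so do not substitute them.

6. Maintain two exports unless one length suits both. If your pipeline forces sharing, follow the program whose scores depend more on length.

7. Retrain on resampled genes to see whether the ranking persists, since a point or two may be noise. Then evaluate the test chromosome once.

8. Repeat the comparison in spring, because the penalty can grow with the training set.

If you cannot run this, 250 bases is a reasonable start for SNAP in a genome this compact. That advice rests on limited evidence, which covers only 250 to 1,000 bases, and your alga may prefer another value.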